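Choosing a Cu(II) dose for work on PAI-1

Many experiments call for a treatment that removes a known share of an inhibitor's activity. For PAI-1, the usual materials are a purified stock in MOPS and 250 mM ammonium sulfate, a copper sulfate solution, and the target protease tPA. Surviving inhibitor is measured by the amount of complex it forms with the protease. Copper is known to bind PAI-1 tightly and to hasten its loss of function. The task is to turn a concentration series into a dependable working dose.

The most important choice is the ammonium sulfate concentration during exposure. It seems sensible to protect an unstable protein throughout, but the same salt protects it against copper. Half inactivation in 30 minutes needs roughly 150 µM total copper at 100 mM salt, and more than 1000 µM at 250 mM. Tight binding is no guide to the dose, since the nanomolar site is a separate, apparently protective one.

Store the protein cold in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. Prepare copper solutions in 17 mM MOPS at 5/3 of the intended concentrations, covering final values of zero and 5–1000 µM. Copper can lower the pH by about 0.2 units, so adjust these to give pH 7.4 at 37 °C.

Start each reaction by adding 20 µL of 10 µM PAI-1 to 30 µL of copper solution. The mixture now contains 4 µM protein, 50 mM MOPS and, crucially, 100 mM ammonium sulfate. Include salt from any additives in that total.

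Incubate for exactly 30 minutes at 37 °C, add equimolar tPA, and separate by non-reducing SDS-PAGE. Subtract background from each complex band and divide by the identically incubated copper-free band. This control matters because about a quarter of the activity disappears without any copper.

Plot the fraction against log copper and interpolate the desired loss. An 80% loss will take more than 150 µM. Timing must stay fixed because the fraction is approximately exp[−(k − k₀)t], where t is time and k and k₀ are the inactivation rates with and without copper.

The guide values have little replication behind them. Run the first series at both salt concentrations to verify that dilution restores the response, and confirm the chosen dose after the full cold hold at the working protein concentration. If a curve is flat, recalculate its final salt before raising the copper.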